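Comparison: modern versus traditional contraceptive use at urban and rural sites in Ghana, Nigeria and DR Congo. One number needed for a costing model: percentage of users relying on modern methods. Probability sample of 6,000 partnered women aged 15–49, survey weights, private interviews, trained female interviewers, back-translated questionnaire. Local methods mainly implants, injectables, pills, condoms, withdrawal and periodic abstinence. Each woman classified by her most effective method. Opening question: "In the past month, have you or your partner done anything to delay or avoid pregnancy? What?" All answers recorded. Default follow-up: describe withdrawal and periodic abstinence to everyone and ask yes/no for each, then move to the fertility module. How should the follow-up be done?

The number we need is modern users divided by all users, so missing either kind can move it. The sampling and weights deal with who is represented, and privacy and translation help with candour and comprehension. That leaves what women think the opening question covers.

Someone using withdrawal or counting days may not regard that as doing anything, so describing those methods makes sense. But can we trust the unprompted answer for everything else? A woman whose implant went in two years ago, or whose injection was ten weeks ago, may reasonably say she did nothing in the past month. Another may think of condoms as infection protection. Recording every answer won't recover something she never mentions.

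Now suppose the default shows substantial reliance on traditional methods. That could be real, but we'd also see it if traditional users got two chances to report and modern users only one. Does classifying by the most effective method rescue us? No, because a woman who omits condoms and then says yes to withdrawal is put in the wrong group altogether.

For scale, imagine 100 users, 70 of them modern. If ten of those go unreported, we get 60 out of 90, or 67%. If those ten also acknowledge a traditional method, we get 60%. We don't know the actual omission rate, and it could differ by site with the method mix. Findings are mixed on how much extra modern use turns up when each method is named. Nothing in the default would reveal it, whereas a few more questions would take a minute or two.

So I'd keep the opener, then describe every method, modern and traditional, and ask everyone yes or no for each, whatever she first said. Use the same past-month window, wording implants, injectables, IUDs and sterilisation as protection in place during that month. Then classify her by the most effective method reported and move on to fertility.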